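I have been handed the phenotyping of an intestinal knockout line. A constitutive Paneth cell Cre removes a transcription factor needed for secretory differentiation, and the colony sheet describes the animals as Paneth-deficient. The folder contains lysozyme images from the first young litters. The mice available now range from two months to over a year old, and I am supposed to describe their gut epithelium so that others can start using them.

Those images only speak for young mice and one lineage. With Defa4-Cre deleting Atoh1, older animals can lose small intestinal goblet and enteroendocrine cells as well, although the colon is spared. Pooling ages could therefore mix two different phenotypes. That precedent rests on little evidence, from a TNF-overexpressing background, so I need to test it here, especially if our driver or gene differs.

I will list every lineage needing our gene and regard that as the possible late loss. Then I will stain young, intermediate and old ileum for lysozyme, MUC2, chromogranin A and DCLK1, counting cells per crypt-villus unit against controls of the same age. Each mouse's colon will confirm that the last three stains work. Surviving ileal tuft cells would not reassure me, because they can arise without Atoh1.

The colony sheet will then state which cells are missing at each age. Paneth-specific projects get validated young animals, backed by an independent ablation method. Any older mice with broad loss can help separate small intestinal from colonic secretory functions.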